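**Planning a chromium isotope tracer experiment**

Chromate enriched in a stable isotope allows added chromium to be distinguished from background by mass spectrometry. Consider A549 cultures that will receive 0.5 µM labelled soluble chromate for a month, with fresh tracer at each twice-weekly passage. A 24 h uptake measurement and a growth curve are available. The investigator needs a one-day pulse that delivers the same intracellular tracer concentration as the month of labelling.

A quick accumulation calculation would set the pulse too high. Because cells trap chromium as Cr(III), tracer seems bound to build until division balances uptake, reaching twice the 24 h value with daily doubling. Yet passaged A549 cells can settle near one third of that first reading, even when redosed and growing slowly. The calculation assumes constant uptake per cell, which cannot be taken for granted over weeks.

The long exposure is therefore measured first. Run it for two weeks, checking weekly for a plateau at a fixed density, medium volume and interval after feeding. Divide tracer amount by total cell volume and correct for untreated background. Then calculate:

Pulse dose = test dose × chronic burden / 24 h test burden.

A burden ratio of one third would suggest about 0.17 µM here. Test doses on either side at the chronic harvest density, interpolate, and verify the match in sister cultures at the end.

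This ratio has limited support and no established cause. Matching density may narrow the gap, so the pilot measurements should decide the dose.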